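An estimate can pass every internal test and still move when the work is done afresh, because those tests inherit the original choices and materials.

In quantum chemistry, calculated magnetic shielding is used to sort molecular rings into aromatic and antiaromatic classes. For some excited molecules, a borderline ring changes class with the method, although the usual spin check looks satisfactory. The cause remains unresolved.

In vaccine research, antibody potency against a parasite can differ between rabbit cohorts receiving identical injections, also without a known explanation. Comparing a new vaccine with archived serum can therefore invent or conceal a difference, however carefully the assays are run together.

The following case applies this shared pattern to drug selection.

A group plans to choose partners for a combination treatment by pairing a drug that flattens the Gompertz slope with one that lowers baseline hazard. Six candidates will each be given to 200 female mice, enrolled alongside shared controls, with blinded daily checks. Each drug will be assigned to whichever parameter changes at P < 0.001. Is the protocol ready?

Each assignment resembles a ring's label, and the stringent threshold is another internal test. As with the rabbits, the cohort is never varied. Two drugs could appear complementary through a split peculiar to this enrollment, wasting the combination study. Concurrent controls support the survival comparison but do not secure that split.

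The protocol needs a replication stage, because even highly significant slope and baseline effects can change sharply between cohorts with matching hazard ratios. Shortlist drugs by Cox hazard ratio, retest them in an independent cohort, and fit the cohorts separately. Assign a class only where the effect recurs in direction and size.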